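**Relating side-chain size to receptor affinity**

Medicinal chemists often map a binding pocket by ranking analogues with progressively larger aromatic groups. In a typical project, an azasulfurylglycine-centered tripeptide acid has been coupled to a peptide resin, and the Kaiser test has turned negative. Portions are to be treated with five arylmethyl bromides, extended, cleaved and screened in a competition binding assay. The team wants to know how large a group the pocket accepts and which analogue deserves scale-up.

An affinity ranking is meaningful only if the samples contain the intended chains. Here they may not. Activation with hydrogen on the sulfonyl-bound hydrazide nitrogen can transfer the fragment's first residue alone, deleting the very site meant to receive the side chain. The Kaiser test turns negative either way.

Begin with LC-MS of a test cleavage. Deletion lowers the expected mass by 94 Da plus the fragment's C-terminal residue mass. It can affect most of the material, though proportions outside one peptide family are unknown.

If deletion is substantial, restart on fresh peptide resin. Protect that nitrogen on the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4). Cleave the ester with TFA, couple using diisopropylcarbodiimide and HOBt, and cap. Strip Fmoc with piperidine, then alkylate with each bromide and tetraethylammonium hydroxide (3 equivalents each). Remove Alloc with palladium, wash with diethyldithiocarbamate, and finish the chains.

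Rank only purified, mass-confirmed monoalkylated peptides. To scale up the winner, install its side chain in solution, after which the fragment couples directly.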